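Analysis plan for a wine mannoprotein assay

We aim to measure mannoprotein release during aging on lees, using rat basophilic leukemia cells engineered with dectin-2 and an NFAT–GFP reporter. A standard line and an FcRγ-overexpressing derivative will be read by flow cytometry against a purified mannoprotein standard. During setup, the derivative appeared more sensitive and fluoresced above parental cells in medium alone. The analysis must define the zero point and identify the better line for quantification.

Before treating any well as zero, we will test whether the derivative is responding to the culture's own glycans, which background subtraction would conceal. Cells will spend about 48 hours in 25 mM mannose, 25 mM galactose or unsupplemented medium, allowing accumulated GFP to decay, followed by a 16-hour mock stimulation.

We will report likely self-recognition if only mannose lowers the baseline, an unrelated pathway is unaffected, and parental and single-construct controls show receptor dependence. Residual fluorescence will remain unassigned, as will the cellular or serum source of the glycans. Prior support is confined to one engineered line of another cell type.

Line selection will rest on channel capacity, because sensitization can improve brightness and EC50 while degrading dose discrimination. Using about 100,000 cells per line across ten doses from zero to saturation, we will maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H = −Σp log₂p. Bin counts must give stable estimates and near-zero information after shuffling. The reported capacity will be the intercept against 1/N across resampled sizes N.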